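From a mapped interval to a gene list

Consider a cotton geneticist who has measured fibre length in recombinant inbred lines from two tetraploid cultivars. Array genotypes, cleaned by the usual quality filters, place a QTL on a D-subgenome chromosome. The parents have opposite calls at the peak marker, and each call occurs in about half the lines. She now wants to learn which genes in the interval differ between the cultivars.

Her first task is to establish that both cultivars possess the interval. In an allopolyploid, a segment can be replaced by a duplicate of its homoeologue. A probe may then report that homoeologue as the second allele. Because the replacement is inherited like any allele, segregation and mapping look normal. Truly D-specific probes give no call, so filtering removes the best evidence.

She should sort all markers, including rejected ones, by physical position. Adjacent failures shared by one parent and the same half of the progeny suggest loss, even with good markers among them. Scattered failures point instead to poor DNA or probe mismatches.

Next, she should amplify each parent with primers that bind both subgenomes and flank distinguishing bases, then Sanger sequence the products. Double peaks at those bases indicate both copies. A-only peaks suggest that D is missing, which long-read depth can confirm. Normal neighbours and normal depth for both copies justify ordinary allele comparison.

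The probe explanation is inferred from limited evidence, and its frequency is unknown, so each locus needs checking.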